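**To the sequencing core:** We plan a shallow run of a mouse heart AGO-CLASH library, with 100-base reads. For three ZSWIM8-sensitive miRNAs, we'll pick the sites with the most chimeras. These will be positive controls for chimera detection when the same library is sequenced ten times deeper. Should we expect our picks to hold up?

**Reply:** Choosing by count can mislead when the count stands in for something further downstream, because the remaining steps may fail. In mammalian searches for decay triggers, plentiful chimeras can come from sites that never degrade the miRNA, probably for lack of 3′ pairing. Reports conflict, so such searches should try pairing and conservation filters with a 3′-energy ranking, checked on known triggers.

That problem needs a gap between what you count and what you want, and you have none. Your controls only have to turn up as chimeras again, from the same library. Its commonest molecules are the likeliest to be resampled. Take the top counts, and expect them to reappear.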